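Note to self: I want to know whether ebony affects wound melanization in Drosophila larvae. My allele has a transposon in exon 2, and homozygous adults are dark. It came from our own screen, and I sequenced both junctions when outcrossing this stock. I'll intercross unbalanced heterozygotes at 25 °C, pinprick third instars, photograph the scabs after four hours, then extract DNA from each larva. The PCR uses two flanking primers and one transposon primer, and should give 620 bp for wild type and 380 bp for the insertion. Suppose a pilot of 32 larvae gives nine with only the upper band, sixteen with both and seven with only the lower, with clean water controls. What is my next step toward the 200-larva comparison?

Nine, sixteen and seven is about as close to the expected eight, sixteen and eight as I could ask. All 32 larvae gave a genotype, and the water controls are clean, so I need a concrete reason before changing anything.

The three primers share one reaction, and the shorter product could outcompete the longer, making heterozygotes look like mutants. That would leave too few double bands and too many lower bands, and I see neither. The flanking pair probably cannot amplify across the whole transposon, but the internal primer covers that allele. Having sequenced both junctions in this stock, I have little reason to doubt what it detects.

The wound makes melanin, which can inhibit polymerase, so the darkest larvae might preferentially fail genotyping. However, a pinprick scab is tiny relative to the larva, and the pilot has no failures. Yeast in the gut adds DNA, but hardly a plausible source of these two bands.

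A balancer would matter because common third-chromosome balancers carry their own ebony alleles, which this PCR would call wild type. My parents are unbalanced, so that problem doesn't arise. Heterozygous mothers could supply some Ebony, but I expect little to survive to third instar. Outcrossing leaves tightly linked variants, which limits how firmly I can attribute a difference without undermining the comparison itself.

The needle also introduces microbes and varies in depth, and both could affect melanization. Because siblings share food and I learn their genotypes only afterward, that variation should add noise without favoring a genotype. Extraction destroys the animal, but the photograph already exists by then.

I'll go straight to the 200 larvae with the same cross and PCR, expecting about fifty of each homozygote. I'll keep each photograph and tube under one identifier, and score scabs before seeing the gels. I'm confident the genotyping is ready, though whether ebony changes the scab remains open.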